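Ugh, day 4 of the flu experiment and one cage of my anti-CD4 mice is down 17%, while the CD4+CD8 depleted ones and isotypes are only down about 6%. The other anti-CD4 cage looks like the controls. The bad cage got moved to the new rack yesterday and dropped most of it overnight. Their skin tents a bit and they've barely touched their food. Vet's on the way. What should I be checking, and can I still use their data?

My best bet is dehydration from a water problem on the new rack. An overnight drop in one moved cage, with tenting skin and uneaten food, fits well because thirsty mice stop eating. Check that the cage is fully docked and the valve or bottle delivers water, and look for wet bedding from a leak. Mice used to bottles may not recognize an automatic valve.

Give them a working bottle, gel and moistened chow on the floor now, and ask the vet about warmed subcutaneous saline, typically 0.5 to 1 mL each. Check each mouse against your humane endpoints, since 17% is close to many limits. Reweigh in a few hours and tomorrow. A substantial rebound within a day supports dehydration.

If the water works, or they keep declining or breathe hard, check rack airflow and temperature, then whether that cage got a different inoculum or antibody preparation. Collect lungs for titers and histology from any that are euthanized. CD4 depletion itself is unlikely, given your other depleted cages.

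Their data from before the move are usable. If a water failure is confirmed, exclude the whole cage from then on, even if they rebound, document why, and show the analysis both ways. Otherwise, keep them in. Either way, repeat the anti-CD4 arm with controls, and check any other moved cages today.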